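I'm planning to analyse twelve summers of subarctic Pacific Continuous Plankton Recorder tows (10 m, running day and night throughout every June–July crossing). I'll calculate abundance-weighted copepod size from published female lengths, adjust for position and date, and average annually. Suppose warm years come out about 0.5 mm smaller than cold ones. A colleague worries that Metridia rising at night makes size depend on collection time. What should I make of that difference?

Metridia does rise into the recorder's path at night, so individual samples can differ in mean size with collection time. The comparison, however, is between annual averages of crossings that all run day and night in the same season. Migration biases that contrast mainly if the share of night samples differs systematically between warm and cold years. As a rough, generous example, a 1 mm day–night difference combined with a ten percentage point imbalance would shift the contrast by only 0.1 mm. Producing 0.5 mm would take an imbalance of fifty points, which is implausible with continuous towing through short summer nights. The effect should largely cancel, and adding solar elevation to the model would absorb most of the remainder.

What cancels less neatly is developmental timing. Large Neocalanus tend to develop and leave surface waters earlier in warm years, so the same calendar date can fall later in their season. Because they are several millimetres longer than the small copepods, a drop of roughly ten to fifteen points in their numerical share could supply the whole difference. That would still be a real change in the June–July surface community, although it need not hold for the whole year or water column. Splitting the contrast by taxon and by early versus late dates would help show its origin.

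The published lengths also define what is being measured. Each taxon keeps one adult female length regardless of its actual stage or growth, so the index changes only when relative abundances change.

The 0.5 mm difference is best read as a real shift towards smaller-bodied taxa in the near-surface June–July community in warm years. Metridia's nightly ascent is very unlikely to explain it. The analysis can proceed as planned, with the result described as a change in composition, since it does not measure shrinkage of individuals.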